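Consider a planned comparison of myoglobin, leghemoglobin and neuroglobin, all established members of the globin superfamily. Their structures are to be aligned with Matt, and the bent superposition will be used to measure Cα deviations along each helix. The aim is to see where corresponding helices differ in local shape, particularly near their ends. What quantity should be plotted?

Within matched fragment k, write yᵢ = Rₖxᵢ + tₖ + eᵢ. The rotation Rₖ and translation tₖ describe placement, while eᵢ contains local differences and coordinate error. Fitting each fragment removes placement, leaving dᵢ = |yᵢ − Rₖxᵢ − tₖ| as the estimate of local deviation.

Such fitting also shrinks residuals for unrelated domains, and rigid RMSD does better when distant homologs must be distinguished from decoys. Here, however, ancestry is already settled, and a single fit would confound helix packing with helix shape. Plot dᵢ from the bent superposition, as planned.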